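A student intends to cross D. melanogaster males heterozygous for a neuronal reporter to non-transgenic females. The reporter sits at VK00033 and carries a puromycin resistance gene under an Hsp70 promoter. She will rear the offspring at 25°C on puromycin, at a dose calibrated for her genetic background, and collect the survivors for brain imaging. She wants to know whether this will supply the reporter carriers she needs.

Question 1. When does an Hsp70-driven resistance marker need more than ordinary rearing?

Hygromycin selection of hph homozygotes in the CP6 cassette at VK00033 requires heat shock during development. Blasticidin resistance at one TM6B insertion is also complete only with heat, probably an effect of the site. New insertions and constructs should therefore be tested both heated and unheated.

Question 2. Does either finding affect this cross?

No. She is selecting with puromycin at VK00033, where the promoter's basal activity gives enough resistance at 25°C. The same holds for G418 and blasticidin at that site. Her carriers will be heterozygous, but a single copy of the puromycin marker protects them at a calibrated dose.

Question 3. What should she do?

She should follow her plan. Her dose is already set to kill non-carriers and spare carriers, and a 37°C bath would only add work and a risk of killing flies. She sets up the cross on puromycin food, keeps it at 25°C, removes the parents before the offspring emerge, and images the survivors.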